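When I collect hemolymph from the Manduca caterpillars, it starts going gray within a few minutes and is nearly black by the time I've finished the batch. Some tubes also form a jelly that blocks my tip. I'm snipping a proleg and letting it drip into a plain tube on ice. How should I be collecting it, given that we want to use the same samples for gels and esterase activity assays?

Collect into a chilled tube containing phenylthiourea (PTU), then spin out the hemocytes straight away. The blackening is melanization by phenoloxidase, which PTU inhibits, and the jelly is a clot of hemocytes and plasma proteins. Ice only slows both.

Chill the larvae on ice for 15 to 20 minutes, wipe with 70% ethanol, and dry them. Snip the proleg and let each drip into its own tube, without squeezing, since gut contents bring proteases and their own esterases. Aim for about 1 mM PTU, or 5 µL of a 100 mM ethanol stock per 500 µL, and mix immediately. PTU is very toxic, so weigh it in a hood.

Spin at 1,000 g for 5 minutes at 4°C, then clear the supernatant at 10,000 g for another 5. Heat one portion in SDS buffer for denaturing gels, and snap freeze single-use aliquots for assays and native gels, storing them at -80°C. If it still gels, bleed into an equal volume of cold citrate-EDTA anticoagulant with PTU, record the dilution, and check that it doesn't shift your assay pH.

Leave out PMSF, AEBSF and cocktails containing them, because they inhibit esterases. Compare one fresh sample with and without PTU in your assay. If it interferes, dilute tenfold into cold buffer without PTU, spin and assay immediately.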